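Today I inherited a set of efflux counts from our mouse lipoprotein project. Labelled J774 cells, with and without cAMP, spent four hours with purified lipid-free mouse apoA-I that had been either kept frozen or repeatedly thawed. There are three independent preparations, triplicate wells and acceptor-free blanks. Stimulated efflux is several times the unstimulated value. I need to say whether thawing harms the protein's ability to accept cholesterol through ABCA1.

Should I believe that most of this signal is ABCA1? I would hesitate if the acceptor were apoB-depleted mouse serum. There, mature HDL collects cholesterol mainly by other routes, and ABCA1 may supply only about one point of a 10-12% total.

These wells contain purified lipid-free apoA-I, though. No mature HDL was added to create that background, and the protein is a direct acceptor for ABCA1. Its mouse origin is no reason to discount the signal. The severalfold response to cAMP is just what I should see, so the ordinary reading stands.

I'll calculate 100 × medium counts / (medium + cell counts), remove the appropriate blank, and take the cAMP-dependent increase as usual. After averaging the triplicates, I'll compare the repeatedly thawed and control portions within each preparation, checking that their protein concentrations matched. That gives me three paired differences to report with a confidence interval. A consistent drop would indicate that repeated thawing impairs the protein as an ABCA1 acceptor.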